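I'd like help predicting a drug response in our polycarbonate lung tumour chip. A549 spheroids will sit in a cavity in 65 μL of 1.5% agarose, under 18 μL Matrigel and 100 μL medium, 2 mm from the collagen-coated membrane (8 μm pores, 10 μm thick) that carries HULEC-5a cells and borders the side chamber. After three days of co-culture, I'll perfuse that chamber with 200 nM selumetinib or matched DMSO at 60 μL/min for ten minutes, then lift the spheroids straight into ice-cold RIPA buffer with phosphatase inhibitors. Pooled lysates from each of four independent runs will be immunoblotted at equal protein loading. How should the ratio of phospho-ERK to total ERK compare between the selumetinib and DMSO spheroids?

A selumetinib molecule entering the side chamber first meets the endothelium and membrane. It is cell-permeant and tiny relative to the pores, so these should delay it only modestly. Agarose also barely obstructs it, but suppresses flow, leaving the molecule to cross 2 mm by diffusion.

With a rough diffusion coefficient of 5 × 10⁻⁶ cm²/s, it typically travels 0.25 mm in one minute and 0.8 mm in ten. Covering 2 mm takes about an hour. When perfusion ends, the spheroid surface therefore sees roughly 1% of the input, or a few nanomolar at best, before allowing for the membrane and protein binding. Clear inhibition needs around ten nanomolar or more. The cells thus spend most of the exposure essentially untreated, with mutant KRAS still driving ERK phosphorylation, and immediate cold lysis ends any further delivery.

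The phospho-ERK to total ERK ratio should be about the same in both groups, reflecting inadequate exposure and saying little about drug sensitivity. Perfusion should be extended to several hours, for example sampling at 2, 6 and 24 hours, with a similarly sized fluorescent tracer to check arrival. Free spheroids treated directly with 200 nM selumetinib should confirm the expected strong fall.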